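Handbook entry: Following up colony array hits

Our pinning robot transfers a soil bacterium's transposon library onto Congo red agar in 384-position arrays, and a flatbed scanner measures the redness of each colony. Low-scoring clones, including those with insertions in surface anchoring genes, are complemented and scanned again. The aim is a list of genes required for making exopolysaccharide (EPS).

1. Treat even rescued hits as provisional. Congo red can suppress envelope mutants at normal staining levels, lowering their redness, and complementation also repairs that vulnerability.

2. Plate serial dilutions of each hit and its parent with and without dye, since pinned patches hide cell death. Divide each titer on dye by its dye-free titer. A ratio below the parent's indicates sensitivity.

3. Retest on calcofluor white and trypan blue separately, alongside an EPS-negative strain, because both defects can coexist. List a gene only when several stains weaken while growth remains comparable.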